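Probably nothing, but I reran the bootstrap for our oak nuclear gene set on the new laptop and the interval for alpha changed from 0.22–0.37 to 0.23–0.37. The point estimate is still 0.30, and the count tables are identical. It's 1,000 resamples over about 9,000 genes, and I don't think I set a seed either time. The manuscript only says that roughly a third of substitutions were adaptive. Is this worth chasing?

No, that's ordinary bootstrap noise. Without a fixed seed, each run draws different resamples, and with 1,000 of them each end of a 95% interval depends on only about 25 extreme values. A shift of 0.01 is unsurprising, especially after rounding. The identical counts and point estimate give you no reason to suspect the laptop.

For the final version, set a seed, run 10,000 resamples to steady the endpoints, and report that interval, keeping the seed and software version with the script. Your statement that roughly a third of substitutions were adaptive stands as written.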